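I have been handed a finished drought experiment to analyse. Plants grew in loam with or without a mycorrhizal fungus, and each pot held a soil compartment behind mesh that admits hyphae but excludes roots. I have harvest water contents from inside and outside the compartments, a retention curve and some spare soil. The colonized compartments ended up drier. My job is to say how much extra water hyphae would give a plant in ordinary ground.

Depletion behind mesh depends on how easily water crosses it. Drying loam can lose contact with mesh even when packed against both faces, leaving a partial air gap. If I just subtract treatments, I may credit hyphae for restoring flow that undivided soil allows anyway.

So I need two fungus-free baselines. I'll pack replicate 5 cm cores at pot density, half with mesh at mid-height, saturate them and let them evaporate from the top. I'll log tensiometers 1.25 cm above and below the middle and weigh twice daily. A larger potential difference with mesh at similar flux means a barrier.

Next I'll convert each pot's outside water content to potential, treat that as the upper reading, and convert the corresponding lower readings into predicted compartment water contents, with and without mesh.

My controls should match the mesh prediction. If colonized compartments match the other, bridging is explanation enough. Only further drying, beyond uncertainty from replicates, distance and drying rate, suggests more. Evidence for this barrier is thin, so my own cores must decide.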